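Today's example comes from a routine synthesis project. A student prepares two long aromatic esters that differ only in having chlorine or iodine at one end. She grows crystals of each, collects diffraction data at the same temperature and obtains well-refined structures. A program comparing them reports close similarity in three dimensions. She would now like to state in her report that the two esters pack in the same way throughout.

What, exactly, has matched? Imagine keeping every other molecule in place and turning the rest. The untouched half still repeats in three dimensions, so XPac can report a 3-D construct with an excellent dissimilarity index. She must therefore compare the cores, beginning at default tolerances, and see for herself whether every molecule belongs to the construct.

Now imagine sliding intact double layers over one another. Mercury's default cluster of 15 long molecules may never cross the boundary where you made that change. So she should request 20 to 30, permit molecular differences, and start with 20% distance and 20° angle tolerances. That range is a rule of thumb. She needs to view the cluster, grow it if it remains within a double layer, and inspect marginal failures. She should also compare the cells in one setting, looking into any doubled axis.

An all-inclusive construct together with a complete overlay earns the word "isostructural". She then reports her atoms, tolerances, index, matched count and root-mean-square deviation. With anything less, she describes the portion the esters share.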